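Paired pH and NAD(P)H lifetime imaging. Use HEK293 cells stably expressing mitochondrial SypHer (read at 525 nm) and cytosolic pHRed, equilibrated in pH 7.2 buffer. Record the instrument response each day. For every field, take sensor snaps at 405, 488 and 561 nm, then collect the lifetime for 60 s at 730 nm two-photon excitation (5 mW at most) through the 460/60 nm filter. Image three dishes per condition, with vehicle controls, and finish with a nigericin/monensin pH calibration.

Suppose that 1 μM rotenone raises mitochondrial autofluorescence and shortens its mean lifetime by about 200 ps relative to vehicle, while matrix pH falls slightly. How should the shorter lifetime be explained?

Consider what a mitochondrion experiences as rotenone arrives. Complex I stops oxidizing NADH while the dehydrogenases keep making it, so the reduced pool grows within minutes. Binding sites are limited, so proportionally more NADH is free, with a lifetime near 0.4 ns compared with roughly 2 to 3 ns when bound. Reduced proton pumping also lets matrix pH slip.

The cell is carrying two fluorescent proteins, so I would ask whether their light enters the lifetime channel. Your filter passes about 430 to 490 nm, whereas SypHer emits mainly above 500 nm and pHRed near 610 nm. A 200 ps shift corresponds to roughly ten percentage points of amplitude moving between the components, which would need substantial contamination that changes with treatment. A faint spectral tail is unlikely to supply that, and any metabolic burden from expression is shared by the vehicle cells.

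The cell next receives three brief snaps and a minute of scanning. The visible wavelengths are barely absorbed by NADH, and 5 mW or less at 730 nm is a modest scanning dose. Vehicle cells receive the same exposure, and bleaching would lower the signal, whereas yours rises. Steady counts through the minute would confirm this. The ionophores arrive only afterwards, so they cannot affect the recorded decay.

Matrix pH can itself influence the lifetime, but acidification tends to lengthen it. A slight fall would therefore mask a little of the shortening, and is unlikely to have caused it.

The shorter lifetime is best explained by complex I inhibition causing NADH to accumulate, with a larger share in the free, short-lived form. The brighter autofluorescence supports this, and the fit should show a higher short-component amplitude. The bound amount need not have fallen, and the 200 ps may slightly understate the shift you would see at constant pH.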